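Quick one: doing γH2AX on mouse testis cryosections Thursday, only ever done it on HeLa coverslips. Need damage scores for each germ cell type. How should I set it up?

Keep your HeLa antibody, but add markers to identify the germ cells and compare each type with matched controls. Healthy testis has plenty of γH2AX, notably in leptotene and zygotene cells, the pachytene sex body and elongating spermatids.

For Thursday, I'd do this:

- Air dry 8 to 10 µm sections on charged slides for 30 minutes. If unfixed, give them 10 minutes in 4% PFA.
- Permeabilise in 0.3% Triton for 15 minutes, then block in 5% serum for an hour.
- Incubate overnight at 4°C with γH2AX (start at 1:500) and SYCP3 from another host. Mouse primaries need a mouse-on-mouse block.
- Add secondaries at 1:500 for an hour, with DAPI and fluorescent PNA to stage tubules by their acrosomes.

Include a no-primary slide. Sex bodies are your built-in positive control, and if they're weak in prefixed tissue, try gentle citrate retrieval.

Take 63x z-stacks at fixed settings, exposing for small foci even if sex bodies saturate. Count foci in round spermatids and pachytene cells, excluding the sex body. For diffusely stained spermatogonia, early spermatocytes and elongating spermatids, measure nuclear intensity in separate unsaturated images. Score 50 to 100 cells per type blind, across at least ten stage-matched tubules, and treat each mouse as one replicate.

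Before scoring spermatids, check single planes for γH2AX that follows the PNA. The antibody may cross-react with acrosomes, which the controls above would miss. This is unconfirmed and doesn't show up everywhere, so mask acrosomes only at stages where you see overlap.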